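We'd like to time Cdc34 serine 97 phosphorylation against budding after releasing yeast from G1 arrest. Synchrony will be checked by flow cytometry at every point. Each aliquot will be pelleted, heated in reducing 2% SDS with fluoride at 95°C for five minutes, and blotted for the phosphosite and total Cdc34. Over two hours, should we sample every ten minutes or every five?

Poor synchrony is the familiar concern, but your cytometry will reveal it.

Closer sampling helps only if each sample keeps the signal through processing. When a step common to all of them removes it, the curve is flat at any spacing, and it looks as though a brief peak slipped between the points.

Your hot SDS step can do that to phosphoserine 97. The signal can vanish despite fluoride, for reasons still unknown, while total Cdc34 looks normal. You could end up sampling ever more finely, or deciding that the site is never used.

Put a pilot ahead of the time course. Snap-freeze two pellets from one asynchronous culture. Heat one as planned, and break the other with glass beads in cold 1% Triton buffer with 50 mM NaF, 5 mM EDTA and protease inhibitors, for three one-minute rounds with cooling. Keep that one unheated, even in loading buffer, and compare phospho-to-total ratios at 50 µg per lane. Once you have a preparation that shows the band, start with ten-minute intervals, freezing each pellet at once for extraction later.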